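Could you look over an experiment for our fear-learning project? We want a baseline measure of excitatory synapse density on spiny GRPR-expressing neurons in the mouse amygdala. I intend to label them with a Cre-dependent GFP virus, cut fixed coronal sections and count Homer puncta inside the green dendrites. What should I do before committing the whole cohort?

Run a pilot to see whether Homer stains these particular cells well. On GRPR neurons of the mouse lumbar superficial dorsal horn, many excitatory synapses stain very weakly, although adjacent synapses are typically stronger and Homer1 mRNA is not reduced. That finding does not establish anything about the amygdala, but it shows why neither a handsome section nor transcript data can validate your count.

1. Prepare fill-only sections containing your cells, alongside a filled population known to give good Homer staining.
2. Stain both for Homer and glutamatergic boutons under identical conditions.
3. Select spines facing boutons while Homer is hidden. This matters most, since otherwise you will favour positive spines.
4. Uncover Homer and grade each spine as clear, faint or negative.

Poor labelling in both populations means the staining needs work. More faint or negative spines on your cells reveals a detection problem without explaining it. In that case, move to another marker, such as Cre-dependent PSD95-tagRFP, and validate it in the amygdala. If nearly every spine is clear in both, run the cohort with Homer.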